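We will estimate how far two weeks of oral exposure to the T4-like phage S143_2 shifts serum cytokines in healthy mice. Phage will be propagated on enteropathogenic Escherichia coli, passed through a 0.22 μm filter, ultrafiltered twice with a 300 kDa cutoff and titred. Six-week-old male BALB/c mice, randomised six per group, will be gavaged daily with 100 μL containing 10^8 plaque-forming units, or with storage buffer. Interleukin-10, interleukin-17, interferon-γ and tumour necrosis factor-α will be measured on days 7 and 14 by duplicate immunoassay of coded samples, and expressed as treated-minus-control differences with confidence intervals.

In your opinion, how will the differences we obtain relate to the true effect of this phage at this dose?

I start by asking what the treated mice swallow that the controls don't. Besides phage, they get whatever bacterial material survives purification, and storage buffer cannot cancel that. The filter removes intact E. coli and the ultrafiltration removes most soluble proteins, but endotoxin forms aggregates and vesicles that a 300 kDa membrane retains. So I should assume some travels with the phage.

How much would that be? If the lysate holds roughly 10^9 to 10^10 PFU/mL, each dose represents 10 to 100 µL of it. Even with no endotoxin removal, I would roughly expect tens of nanograms to a few micrograms per dose. That could certainly move cytokines if injected. By mouth, though, it enters a gut that already carries a large load of bacterial lipopolysaccharide, degrades some of it with alkaline phosphatase and lets very little cross. To shift serum cytokines in healthy mice, I would expect to need substantially more, or a damaged barrier. Variation between batches at this level is unlikely to matter either, and an endotoxin assay on the stock would confirm the scale.

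I also wonder whether daily gavage stress really cancels. It can affect cytokines, but both groups receive the same volume, handling and sampling schedule, and such a small mass of phage gives little reason for them to tolerate it differently. Both are also measured in the same serum matrix, so a shared assay offset subtracts out.

I therefore expect your treated-minus-control differences to be fair estimates of the true effect of this oral phage dose, without material inflation by endotoxin. The effects may well be small, and with six mice per group the intervals may include zero, but that limits precision without biasing the comparison.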